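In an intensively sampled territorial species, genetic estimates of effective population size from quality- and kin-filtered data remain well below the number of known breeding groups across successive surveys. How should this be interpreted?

Check the kin filter first. In densely sampled populations with few markers, removing relatives beyond about one home range may lower sibship estimates, possibly by discarding neighbouring breeders or shrinking the sample. Linkage disequilibrium estimates seem less sensitive. Rerun with relatives restored and at several exclusion distances, alongside equally sized random subsamples. Favour a territory-scale distance that tracks demographic Ne, calculated from the mean and variance of lifetime recruits. Group count roughly approximates Ne in European wolves, but other species need calibration.

If the gap persists, consider:

1. A few lineages produce most recruits, often by holding the best territories. Use parentage to compare how many offspring from each group become breeders.
2. Pooled subpopulations or overlapping generations are depressing linkage disequilibrium estimates. Reanalyse by genetic cluster and cohort, remembering that single cohorts estimate effective breeder numbers.
3. A recent bottleneck or admixture has left residual disequilibrium, in which case estimates should gradually rise.

Cross-check with a temporal estimate if the surveys span several generations. If these checks support a low Ne, plan around it and prioritise connectivity.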